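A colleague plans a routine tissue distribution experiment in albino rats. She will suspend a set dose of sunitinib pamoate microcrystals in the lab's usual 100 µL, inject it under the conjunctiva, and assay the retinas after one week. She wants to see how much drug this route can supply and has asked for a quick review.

Her plan needs a much smaller injection. At 100 µL, she can expect retinal drug plus active metabolite to be around twenty times lower than the same dose would give in 5 µL, so she would badly undersell the route. That penalty is known, even though its cause, possibly leakage or uptake into conjunctival vessels, is still uncertain. She should pick particles rich enough in drug for the dose to fit, suspend them immediately before use, and give each rat the full amount in 5 µL.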